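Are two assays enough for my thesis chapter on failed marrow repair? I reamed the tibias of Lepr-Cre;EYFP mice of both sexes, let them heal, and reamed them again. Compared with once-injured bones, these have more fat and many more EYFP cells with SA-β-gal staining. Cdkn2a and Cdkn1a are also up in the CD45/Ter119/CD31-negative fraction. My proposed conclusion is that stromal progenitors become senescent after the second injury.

Neither assay identifies the positive cells. Repeated injury drives stroma into adipocytes, which remain EYFP-positive and are the likely source of your staining. Their flattened nuclei are easily mistaken for stromal nuclei. Your sorted fraction is mixed and has lost most mature adipocytes, so its transcripts can rise even when the staining belongs mainly to fat.

Combine SA-β-gal with perilipin and LepR antibodies, on adjacent sections if necessary, and check cell boundaries in z-stacks. Classify EYFP cells as adipocytes, perilipin-negative LepR-positive stroma, or other. For each mouse and class, count all cells (N) and positive cells (P) per marrow area. Dividing P by the sum of P across classes tells you where the signal lies, while P/N tells you how often that class is positive.

Compare N and P/N with your once-injured controls, keeping sexes separate because females can accumulate more fat. Extra adipocytes at the same rate indicate changed composition. Your conclusion needs at least a higher stromal rate.

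The evidence for this pattern is limited to one mouse model, so rely on your own proportions. Test colony formation and osteogenesis too, since stroma can fail without these markers.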